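Rescue experiments with transfer-deficient ATG2A are meant to show whether cells need this protein to pass lipids between membranes. However, ATG2A also holds those membranes together, and limited evidence suggests that some of the mutants do that badly too. Failed rescue could reflect either loss. In general, a mutant's name records what its maker intended, and relying on it can give one function credit for two.

Exercise.

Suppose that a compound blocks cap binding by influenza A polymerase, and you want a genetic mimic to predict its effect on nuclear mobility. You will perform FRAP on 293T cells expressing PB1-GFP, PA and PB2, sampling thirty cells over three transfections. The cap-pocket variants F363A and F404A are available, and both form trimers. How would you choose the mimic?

Solution. A mimic must lack only the targeted activity. Cap binding here matches lipid transfer, and attachment to slow host proteins matches membrane tethering. A variant lacking both would recover quickly, predicting a drug effect that cap blockade alone might never produce.

Trimer formation doesn't exclude this. F363A assembles but associates poorly with RNA polymerase II (Pol II), a probable contributor to its approximately fourfold faster diffusion. F404A has normal Pol II association and mobility, making it the better candidate.

Confirm this by purifying through PB1 and blotting for endogenous serine-5-phosphorylated Pol II, normalised to recovered complex. Then, as reports conflict over whether F404A is defective, assay direct cap binding and cap-dependent transcription beside wild type. Accept it as the mimic only if both are lost while Pol II is retained.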